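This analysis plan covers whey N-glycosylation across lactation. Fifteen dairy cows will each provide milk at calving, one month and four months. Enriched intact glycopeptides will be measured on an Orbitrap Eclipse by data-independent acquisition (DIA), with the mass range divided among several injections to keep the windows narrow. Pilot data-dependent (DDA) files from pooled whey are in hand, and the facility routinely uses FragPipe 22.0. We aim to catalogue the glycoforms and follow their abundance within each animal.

The catalogue will come from searching the DIA spectra directly. A default glyco-N-DIA library would omit every glycan lacking a UniMod identifier, even when confidently identified. Losses may approach half, and because they occur at export, neither additional pilot runs nor a broader glycan database can close the gap.

1. We will set the precursor range from the pilot identifications, starting with 3 Th windows and 30% normalized collision energy. Wider windows mix more precursors, while higher energy sacrifices informative Y ions. Injection time will be tuned for this instrument.
2. Byonic will calculate precursor mass and charge from MS1, allowing two precursors per scan and errors of 10 ppm for precursors and 20 ppm for fragments. Each run will be filtered to a 1% false discovery rate, with repeat detection required wherever technical replicates exist. We will not substitute DIA-Umpire, which may yield only a quarter as much, or MSFragger reading DIA as DDA, which is likely to yield very little.
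3. Before cohort quantification, we will export the DDA library and reduce it and the accepted identifications to unique peptide-glycan pairs. Retention equals exported pairs divided by identified pairs, calculated overall and by composition. Compositions with zero retention will be looked up in the builder's UniMod table.
4. If any are absent, we will try extending the table or using a builder that accepts arbitrary masses. Both remedies are unproven, so we will recalculate retention and confirm that restored glycans receive quantities. Failing that, the lactation trends will be labelled as covering a subset of the catalogue.
5. Key findings will undergo review of Y ions and monoisotopic peaks, since peptide-level error control does not validate glycans. Two fucoses lie just 1.02 Da from one sialic acid, and oxidation matches the difference between hexose and fucose.

These expectations rest on limited plasma evidence, so we will first compare the direct and library identifications in pooled whey.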